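Read the label hastily, and you'd expect aminooxyacetate, an inhibitor of a sulfide-making enzyme, to lower the hydrogen sulfide coming from bacteria. It can raise it, probably because it also inhibits related enzymes that use sulfide up.

Now take autophagy, the cell's recycling system. We block digestion and count accumulating reporter spots. With long exposures, counts can change even in cells lacking autophagy, possibly because other processes are upset. Neither drug's label tells you everything that moves the measurement.

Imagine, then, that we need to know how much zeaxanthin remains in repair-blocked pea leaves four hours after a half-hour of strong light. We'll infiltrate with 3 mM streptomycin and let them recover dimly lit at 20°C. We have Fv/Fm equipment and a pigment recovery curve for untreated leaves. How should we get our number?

We'd be tempted to carry an untreated value into an inhibited system, but connected processes needn't keep their old rates. Our zeaxanthin is like the sulfide or the spots, a pool that can shift unexpectedly. Borrow the old curve, and we'll underestimate it.

The direction is something you must simply know: streptomycin slows zeaxanthin epoxidation, even when Fv/Fm matches controls. The epoxidase is nuclear-encoded, but the effect appears indirect, possibly through stalled photosystem II repair. So measure the treated leaves themselves, beside water controls. Freeze tissue before the light, straight after it and at four hours, and quantify violaxanthin, antheraxanthin and zeaxanthin by HPLC. Replicate enough to detect about ten points of de-epoxidation state.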